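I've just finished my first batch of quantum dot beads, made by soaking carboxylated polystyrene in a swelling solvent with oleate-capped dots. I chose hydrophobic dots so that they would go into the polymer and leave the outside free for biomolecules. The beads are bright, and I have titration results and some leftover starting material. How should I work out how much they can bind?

The detail that matters is that oleate-capped dots met beads that already carried carboxyls. Hydrophobic as they are, such dots build up at the surface, probably by binding those very groups. You might lose around two-thirds of your coupling sites while titration holds steady or climbs. The loss is not well established across bead types, so test yours with a reporter that you can attach and then cut free.

1. Prepare replicate 5 mg aliquots of your batch and the leftover beads, plus no-EDC and solvent-only controls.
2. Activate with excess EDC/sulfo-NHS (MES, pH 5, one hour).
3. Add N-APPA (phosphate, pH 8, overnight), confirming that extra reporter changes nothing.
4. Wash, then apply about 4 mM TCEP for 45 minutes.
5. Pellet, rinse twice and read the combined liquid at 343 nm, so that the beads cannot interfere.

Compute nmol/mg as 125AV/(lm), from blank-corrected absorbance A, volume V in mL, path l in cm and mass m in mg. Proteins and DNA will bind below this limit and need their own dose series.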